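Auxin-triggered degradation is meant to clear a chosen protein from yeast on command. A receptor links that protein to the cell's disposal system. Making a great deal of receptor can clear less than making a moderate amount, possibly because the two partners end up on different receptor molecules.

Light can reinforce a gel by polymerising peptide fibres within it. Removing the peptides' charge drives them together more strongly, yet can reduce polymerisation, probably by disturbing the required alignment. Both outputs peak short of the strongest setting, for different reasons.

Exercise.

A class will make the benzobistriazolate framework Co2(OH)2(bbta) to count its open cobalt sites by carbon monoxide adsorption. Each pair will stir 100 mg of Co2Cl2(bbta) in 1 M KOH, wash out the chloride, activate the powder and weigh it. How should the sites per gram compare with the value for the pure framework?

Solution. The count may be low. As with abundant receptor or forced assembly, a powerful push risks diverting material from its useful form. Here concentrated hydroxide can turn some framework into Co(OH)2, probably by detaching the metal. Students would then mistake inert mass for inaccessible sites. The shortfall cannot be predicted, and reports from different laboratories conflict.

The class should exchange with plenty of weak base, soaking each portion three times in 100 mL of fresh 1 M aqueous ammonia, for 24 hours each at room temperature. After water washing and activation, they should check for Co(OH)2 by diffraction and compare the composition with the calculated 23.25% carbon and 27.11% nitrogen.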